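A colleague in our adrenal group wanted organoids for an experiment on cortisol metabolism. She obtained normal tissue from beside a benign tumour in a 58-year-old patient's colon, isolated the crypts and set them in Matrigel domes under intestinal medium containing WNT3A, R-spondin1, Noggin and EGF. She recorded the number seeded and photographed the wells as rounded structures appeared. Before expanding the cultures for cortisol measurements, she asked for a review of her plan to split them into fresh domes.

Whether a gel helps depends on how the cells build an organoid. Domes favour stem cells that can each produce one by division. Trouble arises with primary adult human adrenocortical cells, which have limited proliferative capacity and rely on coming together. In Matrigel they tend to grow adherently and are largely lost at passaging, so they belong in matrix-free suspension on low-adhesion plates, for use by passage three.

Her tissue, however, came from the colon. Its crypts contain self-renewing stem cells, and the matrix supplies the basement membrane support that this epithelium needs. Measuring cortisol later has no bearing on how the organoids form. Domes are the right choice, and her plan should proceed.

She should release the organoids in cold medium, break them into fragments, pellet them and resuspend them in cold Matrigel. Once the new drops have set at 37°C, she can add her usual intestinal medium and replace it every two or three days. Splitting roughly weekly, according to density, should supply the material for her assay.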